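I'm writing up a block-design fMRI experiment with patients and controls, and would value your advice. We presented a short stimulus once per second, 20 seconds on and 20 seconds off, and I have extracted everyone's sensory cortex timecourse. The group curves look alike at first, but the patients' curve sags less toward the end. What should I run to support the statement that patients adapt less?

Check first whether patients also dip less after the block. Every stimulus leaves an undershoot that drags down the responses following it, so weaker undershoots alone could produce your curves.

Relative to the four seconds before onset, take each person's mean percent change at 4–6, 12–20 and 26–30 seconds. Retest the middle window in subgroups matched on the last, and also with both outer windows as covariates. Your statement gains credibility if the gap holds and confidence intervals show comparable onsets and dips. Otherwise, leave the cause open, because matching can remove true adaptation differences too.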